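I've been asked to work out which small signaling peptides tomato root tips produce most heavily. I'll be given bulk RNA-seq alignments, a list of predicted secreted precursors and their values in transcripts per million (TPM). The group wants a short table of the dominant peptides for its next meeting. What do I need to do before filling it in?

I need to see where the reads sit. Certain ant peptide genes get high TPM from a long, deeply covered 3′ untranslated region while yielding little detectable peptide. I don't know whether tomato has any. For each top gene, I'll compare average depth there with average coding depth. If one is far more lopsided than well-expressed transcripts of similar dimensions, I'll add a ranking by aligned coding bases over coding length. That might not predict peptide better, so I'll get the peptide measured before I label that gene's product dominant.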